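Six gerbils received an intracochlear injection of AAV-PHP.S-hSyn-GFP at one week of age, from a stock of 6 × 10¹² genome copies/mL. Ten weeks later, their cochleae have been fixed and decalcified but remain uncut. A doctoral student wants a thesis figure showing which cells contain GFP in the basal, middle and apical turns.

Concentrated vector entered a neonatal cochlea, where hSyn can label most inner hair cells alongside neurons. Both therefore need counting.

Hair cells form a row circling the modiolus, so cells sampled ≈ row length captured ÷ cell spacing. A thin mid-modiolar section crosses that row, capturing only a few. A perpendicular slab follows it, capturing a long arc.

Hence, cut 220 µm sections perpendicular to the modiolus, retaining each turn's row with its neurons. Stain for GFP, calretinin and parvalbumin, image confocally, and divide positive by total cells for each type.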